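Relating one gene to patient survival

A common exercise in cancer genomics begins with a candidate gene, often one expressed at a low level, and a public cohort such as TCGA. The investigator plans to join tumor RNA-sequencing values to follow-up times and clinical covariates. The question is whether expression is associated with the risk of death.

An expression value reflects its processing as well as the tumor. For LHFPL5, changing between two standard pipelines can move roughly a third of patients across the median and turn a null model narrowly significant. A single download hides this. Whether weak genes commonly behave so remains open, and no safe TPM cutoff is established.

One usable procedure starts by selecting a primary source before outcomes are inspected. Take GDC STAR and legacy RSEM values from UCSC Xena, leaving their existing log transformation alone. Restrict both to the same primary tumors with complete clinical data. Measure their Spearman correlation and the proportion of patients who change median group. Standardize each to mean 0 and standard deviation 1, then fit Cox models that differ only in expression source.

When the standardized values are nearly identical, one hazard ratio and a sensitivity statement suffice. Otherwise, give both estimates, their 95% confidence intervals and the agreement measures. The smaller p-value does not identify the more accurate pipeline. If just one model reaches significance, lead with the primary estimate and say that the result depends on the source.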